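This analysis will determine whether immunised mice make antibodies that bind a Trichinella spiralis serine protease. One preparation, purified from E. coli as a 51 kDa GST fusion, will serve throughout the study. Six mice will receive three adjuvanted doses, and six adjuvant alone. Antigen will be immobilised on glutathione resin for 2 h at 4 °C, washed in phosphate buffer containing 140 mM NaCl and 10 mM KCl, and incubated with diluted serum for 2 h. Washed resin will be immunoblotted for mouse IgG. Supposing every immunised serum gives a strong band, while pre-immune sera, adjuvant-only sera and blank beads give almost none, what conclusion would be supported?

A strong band means that mouse IgG stayed on antigen-loaded resin. Clean pre-immune and adjuvant-only samples show that this IgG arose through immunisation, and clean blank beads show that it needs something in the antigen preparation to bind.

If the conclusion that it recognises the protease nevertheless proved wrong, the fault would lie in something shared by the immunogen and the bait. GST contributes about 26 kDa of the 51 kDa fusion, is foreign to mice and is readily immunogenic. Three adjuvanted doses are very likely to raise anti-GST antibodies, which alone could give strong bands in all six animals. Every planned control would still look fine, because blank beads carry no GST and control mice never received it. Co-purifying E. coli proteins could contribute similarly, though probably less. Antibodies to the protease may well be present too, but the pattern would look the same without them.

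GST might also capture an unrelated protein, such as cytokeratin 8, as can happen in lysate pull-downs. That is immaterial here, since no host-cell lysate is added and the blot detects IgG.

The supported conclusion is that immunisation induced IgG against the fusion preparation, with binding to the protease itself still unproven. To establish that, the sera should be absorbed with GST purified from E. coli in the same way, until they no longer react with GST-only resin, and then retested on the fusion. Binding to tag-free protease or the native parasite protein would provide more direct evidence.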